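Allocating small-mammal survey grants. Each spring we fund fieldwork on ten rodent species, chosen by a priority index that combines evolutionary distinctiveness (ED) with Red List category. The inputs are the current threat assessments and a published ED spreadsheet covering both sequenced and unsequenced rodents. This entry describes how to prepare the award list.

1. Flag imputed scores and their method, because they are not equivalent to tree-derived ones. Sharing relatives' ED can nearly halve a score, whereas genus means inflate it.
2. Place missing rodents taxonomically on many complete dated trees and use median ED, so that all candidates are measured alike.
3. If you cannot, seek independent divergence dates before an imputed score wins or loses a grant, since even low scorers may qualify.
4. Rebuild the index and compare award lists. Threat weighting softens errors, and reported biases are inconsistent, so check which awards actually change.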